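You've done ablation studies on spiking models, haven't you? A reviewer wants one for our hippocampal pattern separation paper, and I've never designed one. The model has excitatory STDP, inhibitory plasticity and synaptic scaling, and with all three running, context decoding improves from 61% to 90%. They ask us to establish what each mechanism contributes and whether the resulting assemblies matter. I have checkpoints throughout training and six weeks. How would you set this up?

I haven't run studies myself, but I'd use two experiments: retraining without each mechanism, and disrupting assemblies in trained networks.

1. In week one, pilot all eight on/off combinations of the three mechanisms, which exposes interactions. Disable each by freezing its updates while keeping the connections.

2. In weeks two and three, train 10 to 20 seeds per combination, sharing initial weights and inputs across conditions. If compute is tight, keep the full model, the three single removals and no plasticity.

3. Refit the decoder each time and test on held-out trials. Report rates, sparsity and output versus input similarity, since decoding alone doesn't establish pattern separation. Where removal destabilises activity, add a rate-matched control.

4. In week four, identify assemblies on separate trials and freeze plasticity. Silence 25%, 50% and 100% of their members, comparing against equally many rate-matched random cells. Also shuffle assembly weights among each cell's excitatory inputs. Failure of the original decoder shows the code changed, while failure after refitting suggests information was lost. Shuffling can destabilise activity, though, so a collapse doesn't show that the gain required assemblies. Plasticity may help just by improving excitation/inhibition balance, so also test frozen, never-trained networks, scaling each connection type's initial weights to its trained mean. Check that rates, irregularity and correlations match, adjusting inhibition if needed. Scores near 90% mean balance suffices for this task, while a clear shortfall supports learned structure.

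5. In week five, use early, middle and late checkpoints to see whether assembly strength tracks accuracy. Switching mechanisms off from those points separates formation from maintenance.

Keep week six for reruns and writing. Report paired differences with confidence intervals across seeds, and don't expect the contributions to sum to 29 points.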